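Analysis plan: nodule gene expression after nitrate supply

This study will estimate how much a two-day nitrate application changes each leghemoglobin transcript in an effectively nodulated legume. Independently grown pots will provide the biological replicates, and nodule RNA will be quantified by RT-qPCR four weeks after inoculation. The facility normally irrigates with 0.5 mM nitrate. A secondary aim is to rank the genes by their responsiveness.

The reference for all primary contrasts will be plants that have received no nitrate since inoculation. The facility solution is unsuitable for this role because a concentration compatible with nodulation can already lower leghemoglobin transcripts. That could shrink fold repression about twofold, by different amounts for different genes, compromising both aims.

All pots in the main experiment will therefore receive nitrogen-free solution until allocation, two days before a common harvest, to 0, 0.5, 5 or 10 mM KNO₃ or matching KCl.

Gene-specific quantities will be corrected for amplification efficiency and divided by the geometric mean of two reference genes verified as stable. The primary outcome will be expression without nitrate divided by expression at each dose. We will also report f = 1 − (expression at 0.5 mM / expression at 0 mM) for every gene.

As quality checks, KCl samples should resemble the reference, and class 1 phytoglobin transcripts should rise at the high doses, arguing against general RNA loss.

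The expected bias rests on limited evidence in Lotus japonicus, so our own f values will guide interpretation. Conclusions will cover transcripts after short exposure only.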